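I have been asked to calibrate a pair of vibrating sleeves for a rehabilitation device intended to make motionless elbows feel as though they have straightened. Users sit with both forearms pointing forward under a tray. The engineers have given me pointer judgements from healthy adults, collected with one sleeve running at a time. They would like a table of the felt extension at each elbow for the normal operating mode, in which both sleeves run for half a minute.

Copying the single-sleeve values into that table would probably overstate the extension by 2–3°, around a fifth. These forearms are parallel, and in that position vibrating one biceps reduces the illusion in the opposite arm, apparently because the brain uses the difference between them. Asking about only one elbow doesn't prevent that.

Above all, then, I need measurements with both sleeves running. I also want to try the other armrest turned 90° outward at unchanged elevation, since that should recover nearly all the loss. This gives me four conditions: two postures, each with the other sleeve on or off, and the judged arm always vibrated. I'll shuffle at least three repeats of each.

To start the spindles in a consistent state, I'll ask for a three-second contraction of both arms' flexors, at 30–50% effort and at the test angle. Then I'll collect a baseline, run 70–80 Hz at about 1 mm for 30 seconds, and collect a judgement before switching off. I can't assume that a half-minute break clears the illusion, so I'll wait for baselines to return.

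My table entries will be baseline minus vibrated angle, measured above horizontal. One-sleeve minus two-sleeve illusion gives each person's loss in each posture, and the repeated-measures interaction between posture and vibration tells me whether turning the armrest helps. I'll recruit enough people to detect 2°, judging from the pilot spread of those paired differences.

Could turning the arm merely loosen its sleeve? I'll have people judge that arm while it vibrates in each position. About 10° in both would reassure me. I'll also run both sleeves with parallel arms, take a judgement, and repeat it after 30 seconds with the other sleeve either stopped or left running. Drift affects both versions, so roughly 3° of extra extension after stopping would support my reading.

The evidence behind my expectations is thin and concerns young men's right arms, so I'll measure each side. I can't extrapolate to partly turned armrests, short pulses, other muscles, or users who see or move their arms.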